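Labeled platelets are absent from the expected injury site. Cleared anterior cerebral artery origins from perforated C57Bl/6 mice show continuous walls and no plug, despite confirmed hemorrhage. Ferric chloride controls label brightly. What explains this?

Most likely the perforation lies proximal to the segment you cleared. The ACA origin is the intended target, but in C57Bl/6 mice the filament usually appears to exit the internal carotid just inside the skull, probably because it fails to follow a sharp bend there. A continuous wall with no plug suggests an uninjured segment, and your ferric chloride controls argue against failed labeling, provided they were cleared the same way.

I'd look next at the whole intracranial internal carotid, cut flush with the inner opening of the carotid canal. Keep the bifurcation and proximal ACA attached, since the site varies. Check any retained tissue first. In two or three new mice, label platelets before perforation, perfuse gently at about 30 minutes, and image the whole route at low magnification before trimming. Look for a compact platelet mass spanning a wall defect, since the surrounding clot will also contain platelets. An elastin stain helps show the break.

The second possibility is that the plug came away with the dura or clot during brain removal, although that should leave a hole. Fixing in situ and inspecting the skull base, including the carotid stump, covers this. Less likely, a small slit has closed below your resolution, which confocal stacks or serial sections should reveal.

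To confirm the site with your own filament, advance it about 2 mm beyond resistance in a few freshly euthanized mice, leave it in place, and trace it from the canal to where it crosses the wall. Record the exit and insertion depth to guide later sampling.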